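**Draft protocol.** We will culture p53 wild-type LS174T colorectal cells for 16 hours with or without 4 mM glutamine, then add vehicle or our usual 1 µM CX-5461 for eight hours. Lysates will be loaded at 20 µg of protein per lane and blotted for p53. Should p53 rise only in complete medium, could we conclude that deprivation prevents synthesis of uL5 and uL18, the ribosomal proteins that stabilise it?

**Comments.** The obvious objection is that deprived wells will hold fewer cells, but equal protein loading deals with that.

My concern is that a negative would rest on a single intensity of treatment, established in the more responsive condition. Such a design makes reduced sensitivity indistinguishable from inability. The beta form of the enzyme CaMKII, for instance, seems not to cluster when centrifuged at the speed used for alpha, probably because its clusters sediment slowly, yet a harder spin collects them.

Here, an inadequate dose would be misreported as failed translation. Glutamine-deprived cells keep making uL5 and uL18. For unknown reasons, however, 1 µM can fail to lower their pre-rRNA, so the later steps go untested. About 10 µM can restore that fall and the p53 rise, although the evidence is narrow enough that you should titrate. Please revise as follows.

1. Treat both media with vehicle, 1, 3 and 10 µM.
2. Measure p53 and pre-rRNA, the latter by RT-qPCR of the 5′ external transcribed spacer.
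3. Normalise to each medium's vehicle, and select the lowest dose that changes both.
4. Pursue a downstream defect only where pre-rRNA drops without a rise in p53.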